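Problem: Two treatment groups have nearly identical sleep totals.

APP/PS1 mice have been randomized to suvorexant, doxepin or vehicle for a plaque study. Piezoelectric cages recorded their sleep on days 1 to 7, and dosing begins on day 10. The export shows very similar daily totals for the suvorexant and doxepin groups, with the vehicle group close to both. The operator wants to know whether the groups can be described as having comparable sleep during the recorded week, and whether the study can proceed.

The recordings ended before the first dose, so every mouse was undrugged. Similar piezo totals can mislead when animals are on different drugs, because sedation, particularly from an antihistamine such as doxepin, can make quiet wakefulness score as sleep. Here the drug names are only allocation labels. There is no reason for scoring error to differ between the groups, and piezo is suitable for this comparison.

Carry out the ordinary baseline summary.

1. Check the signal from each cage. Remove periods with sensor dropouts or cage changes, using the same rules for every group.

2. Discard the acclimation period specified in the protocol, and keep complete 24-hour days from the remainder.

3. Calculate each mouse's percentage of time asleep over the whole day and in the light and dark phases separately. Average across days so that each animal contributes one value per measure.

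4. Plot the hourly profiles and confirm the usual pattern of more sleep in the light phase. Inspect any unusual animal and its cage before deciding whether an exclusion rule applies.

5. Tabulate the mean, standard deviation and number of mice for each group. Judge balance by the size of the group differences relative to the variation among animals and to the treatment effect that the study is designed to detect.

6. If those differences are small, keep the allocation and start dosing on schedule. Retain each animal's baseline value for use as a covariate in the planned analysis.

Report that piezo-estimated sleep was comparable among groups before treatment. This statement requires no electrode surgery or bias correction. It covers the recorded week only, and any later claim that the two drugs add equal sleep would need EEG/EMG under treatment. Nothing in the present export is a reason to delay the study.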